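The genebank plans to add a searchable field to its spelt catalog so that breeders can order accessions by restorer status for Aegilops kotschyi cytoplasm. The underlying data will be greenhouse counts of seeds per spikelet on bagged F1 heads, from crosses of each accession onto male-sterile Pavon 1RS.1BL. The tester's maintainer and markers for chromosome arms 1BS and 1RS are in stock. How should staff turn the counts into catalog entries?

1. Backcross every nearly sterile F1 before publishing a negative entry, using the F1 as seed parent and the maintainer as pollinator. Some spelts give next to no seed in the testcross although their 1B restores in the following generation. Copying F1 scores straight into the catalog would hide these accessions from anyone searching for restorers.

2. Enter accessions with fertile F1s as "restores Pavon tester in F1", and mark the others "pending". Seed under a bag is direct evidence and needs no backcross.

3. Genotype the backcross seedlings and keep those positive for both 1BS and 1RS. These have one spelt short arm, just as the F1 did. Sow generously, because roughly half will lack it and cannot test its restorer.

4. Grow them with the sterile tester, a single-copy restorer and a normal-cytoplasm line. These controls show, respectively, whether sterility holds, what one copy achieves that season, and what full set looks like.

5. Bag heads before flowering and divide mature seeds by spikelets. Expect about two from one working copy, or some two thirds of full set, so do not demand full heads.

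6. Store both generations' scores with the tester and growing conditions. Assign no grade of allele strength, since the higher score is not necessarily the truer guide to it.

7. When a breeder names a different female, arrange crosses of that female with the accession and with a known restorer. Score both F1s beside the selected backcross plants in one season. Recovered chromosomes range from normally restoring to wholly ineffective with another sterile line. If only the accession's F1 misses the one-copy level, enter "background dependent, unsuitable for this hybrid".

8. Resolve the pending entries. Where sterility persists, write "no restoration detected through first backcross" and queue further backcrosses and another tester. Where seed set recovers, publish "restores after backcross to Pavon maintainer, F1 nearly sterile".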